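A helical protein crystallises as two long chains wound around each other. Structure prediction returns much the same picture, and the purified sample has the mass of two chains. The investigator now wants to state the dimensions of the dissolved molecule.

Mass fixes a rod's volume but leaves its length open. Since volume equals area times length, folding both chains back halves the length and widens the radius by about √2 at unchanged mass. Crystallisation and prediction can both miss this similarly stable packing, so measure both dimensions by size-exclusion-coupled small-angle X-ray scattering. Read length from where the distance distribution ends. Rod intensity at scattering vector q follows I ∝ exp(−q²Rc²/2)/q, so plotting ln(qI) against q² gives the cross-sectional radius Rc = √(−2 × slope), for qRc below 1.3. Half the expected length, with Rc around 10–14 Å instead of 8–9 Å, suggests two hairpins.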